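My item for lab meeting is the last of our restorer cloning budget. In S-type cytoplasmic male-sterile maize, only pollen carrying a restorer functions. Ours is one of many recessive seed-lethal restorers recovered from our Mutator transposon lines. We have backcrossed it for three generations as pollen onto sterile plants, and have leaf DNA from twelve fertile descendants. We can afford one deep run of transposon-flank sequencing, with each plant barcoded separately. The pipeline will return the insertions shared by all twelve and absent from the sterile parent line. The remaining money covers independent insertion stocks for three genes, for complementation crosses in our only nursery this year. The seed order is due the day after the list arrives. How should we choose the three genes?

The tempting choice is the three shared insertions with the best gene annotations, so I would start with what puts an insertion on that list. It must appear in every plant, which assumes that fertility proves inheritance of your particular allele. The cross guarantees less than that, because it selects pollen with any restorer. You have recovered many from these Mutator lines, so new ones evidently arise, and you have selected for them through three generations. A descendant could owe its fertility to a fresh mutation elsewhere and truly lack yours. Deep sequencing would correctly report the absence, and the pipeline would throw out the right gene.

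The frequency is unknown, but even an illustrative 2% per plant gives about a one in five chance of that outcome. With one nursery and a day to order, I would not accept that risk when relaxing the filter costs nothing.

Ask now for calls from each plant, and retain insertions found in ten or more and absent from the sterile parent. An unlinked heterozygous insertion reaches that threshold in siblings only about 2% of the time, so the list should stay manageable. Check the pedigree too, since one replacement restorer could account for absences across a whole branch.

Then order stocks for the three best disrupted genes, favouring mitochondrial functions because the sterility is mitochondrial. Let fuller sharing break ties, but keep near misses in contention even if perfect matches exist. Complementation of the seed lethality will decide among them.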